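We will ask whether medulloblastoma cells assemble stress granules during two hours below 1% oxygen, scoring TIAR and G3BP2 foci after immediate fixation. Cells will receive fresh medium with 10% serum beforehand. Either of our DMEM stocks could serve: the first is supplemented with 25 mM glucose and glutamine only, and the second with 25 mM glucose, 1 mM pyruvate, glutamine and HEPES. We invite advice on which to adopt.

These stocks differ in what they supply to cells during the challenge. Extras that help a culture grow may also blunt its reaction to stress, so the richer recipe can make the poorer assay.

The extra that concerns me is pyruvate, which can prevent hypoxic granule formation in glioblastoma cells, for reasons not yet established. I can only suspect the same of medulloblastoma, but if it holds, the second stock could lead you to call a responsive tumour type unresponsive.

Please adopt the first, rinsing cells into it about an hour before hypoxia and keeping the serum. Gas containing 5% CO2 will protect the pH. Add a pilot comparing the usual growth medium, the first stock, and the first stock plus 1 mM pyruvate, each under hypoxia and normoxia. If pyruvate suppresses granules here too, adding it back should lower the hypoxic count.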